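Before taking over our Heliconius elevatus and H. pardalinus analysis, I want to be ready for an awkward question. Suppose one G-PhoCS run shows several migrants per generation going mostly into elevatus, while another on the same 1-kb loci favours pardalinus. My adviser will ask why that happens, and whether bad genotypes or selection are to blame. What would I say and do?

I'd say that this is how the analysis behaves at high migration. Beyond roughly one effective migrant per generation, replicates disagree on both quantity and direction. It happens in these butterflies, and also in simulated populations at Nm of 2 or 10, though not at 0.01, 0.1 or 1. Simulations have neither selection nor miscalled genotypes, so neither is needed. High migration is sufficient with 200,000 iterations after 50,000 of burn-in and a gamma migration prior of α = 0.005, β = 0.00001.

The deeper reason is unsettled. Populations that are almost one interbreeding pool may retain too little information about migration. Alternatively, the chain length or prior may be preventing convergence. I therefore can't promise that longer runs will cure it, or declare direction unrecoverable.

Fortunately, my procedure doesn't depend on which explanation wins. I'll complete a set of three runs with distinct seeds. For each, I'll take the mutation-scaled migration rate from donor to recipient, multiply by the recipient's mutation-scaled population size θ, and divide by four to get Nm. Then I'll tabulate both directions, run by run. Any pair with matching values under about 1 gets the usual directions and credible intervals.

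For a pair above that, I'd defend a direction only with agreeing runs and successful simulations built to resemble our data and settings. Success means that one-way migration is identified correctly and that symmetric migration doesn't look asymmetric. Any new prior or chain length would have to meet the same standard.

I'll also check that FST, f4 tests or ancestry tracts support extensive mixing. If my adviser wants a single number, I'll give the largest across runs, identified as a maximum, with no claim that it's the most accurate.

For the reversal I'm imagining, I'll report high gene flow, Nm > 1, and leave the precise amount and direction unresolved.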